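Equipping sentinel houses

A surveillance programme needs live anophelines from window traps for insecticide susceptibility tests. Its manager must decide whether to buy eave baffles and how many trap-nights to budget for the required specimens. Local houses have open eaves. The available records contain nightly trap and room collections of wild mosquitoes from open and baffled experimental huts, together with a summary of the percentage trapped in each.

Budget from absolute catches. A trap's share may grow about 20 points without supplying more specimens when fewer are found in the room, possibly because baffles impede entry. Compare trap, room and total counts per hut-night, using baffled-to-open ratios with confidence intervals. Credit baffles with a benefit only if the trap count itself rises. Otherwise, plan for open eaves, dividing the specimens required by the mean live catch per open-eave trap-night. Findings differ between research groups, so verify the yield in a few local houses before ordering.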